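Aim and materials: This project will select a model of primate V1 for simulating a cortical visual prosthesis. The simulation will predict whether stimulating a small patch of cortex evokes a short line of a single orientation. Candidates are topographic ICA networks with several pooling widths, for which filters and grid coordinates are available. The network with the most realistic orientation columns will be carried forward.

Primary criterion: Candidates will be judged with units placed at their fitted receptive-field centers. An electrode in V1 recruits cells viewing one small region. These grids lack smooth global retinotopy, so a uniform grid domain can conceal mixed orientations among the units viewing that region.

Procedure: Gabor fits with mean absolute error beyond 12.5% of filter range will be excluded, and the remaining centers plotted by orientation without smoothing. Units will be partitioned into 4, 5 and 6 equal orientation ranges. Each class of M centers will be counted in B ≈ M equal bins and scored as D = Σ p log(pB), with p the proportion in each nonempty bin. Percentiles will come from 10,000 uniform samples of M points in the same field.

Controls: Permuting orientations among fixed centers will account for uneven placement. Synthetic domains with matched unit count, field size and realistic scatter will establish sensitivity.

Decision: Only candidates whose D is high against both random references will proceed to spacing and pinwheel comparisons. All may well fail, in which case none will be used to predict percepts.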